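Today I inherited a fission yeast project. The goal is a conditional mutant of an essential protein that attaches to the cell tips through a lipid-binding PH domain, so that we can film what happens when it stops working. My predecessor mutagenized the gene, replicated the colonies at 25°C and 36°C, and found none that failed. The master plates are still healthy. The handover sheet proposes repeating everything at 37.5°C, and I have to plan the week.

What catches my eye is a lipid-binding domain tested at only one warm temperature. Heat changes the membrane as well as the protein. In budding yeast, some full-length boi1 mutants fail at 35°C yet grow at 37°C, possibly because extra PI(4,5)P2 props up their PH domain. Our 36°C plates could have hidden something similar, and hotter ones might too. That recovery is documented for one gene in one background, so I have to test whether it applies here.

I will replicate the masters at 25°C, 32°C, 34°C and 36°C, with a thermometer on each shelf. Anything that grows at 25°C and fails on any warmer plate stays, even if it looks healthy at 36°C. Then I will spot dilutions beside the parent across that range, confirm rescue by the wild-type gene, and film at the temperature where each mutant fails most cleanly. Adding a fluorescent tag means repeating the profile.

If nothing appears, I will consider a plasmid library. The boi1 alleles emerged on centromeric plasmids and not by integration, perhaps because expression was slightly higher.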